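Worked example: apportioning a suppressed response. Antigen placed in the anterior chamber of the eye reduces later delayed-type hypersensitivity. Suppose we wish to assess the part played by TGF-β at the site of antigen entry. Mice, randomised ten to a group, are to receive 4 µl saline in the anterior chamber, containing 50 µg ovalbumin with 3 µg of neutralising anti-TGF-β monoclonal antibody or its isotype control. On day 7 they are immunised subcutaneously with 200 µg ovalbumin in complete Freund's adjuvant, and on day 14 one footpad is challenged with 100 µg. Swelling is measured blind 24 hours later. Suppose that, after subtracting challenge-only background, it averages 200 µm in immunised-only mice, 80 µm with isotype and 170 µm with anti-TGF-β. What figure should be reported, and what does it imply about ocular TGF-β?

Ocular antigen reduces swelling by 200 − 80 = 120 µm, and anti-TGF-β restores 170 − 80 = 90 µm. The antibody therefore reverses 90/120, or 75%, of the suppression, apparently by acting in the eye.

Aqueous humor drains into blood, however, so could the antibody be working in the spleen or thymus instead? Enough would have to arrive there to neutralise TGF-β. In roughly 10 µl of ocular fluid, 3 µg starts at about 300 µg/ml. Even complete escape into a few millilitres of plasma and tissue fluid gives only about 1 µg/ml, several hundredfold less. Systemic blockade in mice usually takes a hundred micrograms or more, often repeatedly, so this dose is an implausible cause of such a large reversal.

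We report 75% reversal, with suppression falling from 60% to 15%, and a confidence interval calculated from the individual mice. The remainder could reflect incomplete neutralisation or other mediators. The local reading holds: TGF-β at the site of antigen entry is needed for most of the suppression.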